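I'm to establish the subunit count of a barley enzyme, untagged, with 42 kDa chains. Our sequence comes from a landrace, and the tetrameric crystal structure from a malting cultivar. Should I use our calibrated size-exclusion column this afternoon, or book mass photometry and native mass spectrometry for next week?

The column would identify something from one coordinate. Relatives that coincide on that coordinate get counted as whichever was expected. Chemists meet this with microcystins, where isomers share mass and retention time, and only fragments locating a missing methyl group distinguish them.

My coordinate is hydrodynamic size, and my expectation is borrowed from another cultivar. A hexamer can elute like a tetramer, so I could "confirm" four subunits and miss six.

I'll book the instruments. One strain-specific cysteine can change a bacterial enzyme's assembly, and I suspect cultivars could differ likewise. First I'll align both sequences and run SDS-PAGE with and without reductant. Then I'll measure masses by photometry near 100 nM and by spectrometry at 1, 10 and 40 µM in volatile buffer, adding a DTT comparison if linked chains appear.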